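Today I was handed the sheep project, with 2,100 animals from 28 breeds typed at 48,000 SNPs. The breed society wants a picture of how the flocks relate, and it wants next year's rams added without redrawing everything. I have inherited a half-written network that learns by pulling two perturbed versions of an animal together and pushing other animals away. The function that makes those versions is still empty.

That function deserves most of my attention. Hiding calls feels safe, but alone it could give roughly four times the misclassification, even with heavier hiding. Perhaps the exact surviving calls identify each sheep too easily. I will rely on unflagged flips.

For each view in each batch, I'll draw independent flip and mask probabilities uniformly from 0 to 0.99. Flipping turns homozygotes into heterozygotes, and heterozygotes into either homozygote equally often. Masking follows, then one-hot encoding with missing as a fourth state.

Two convolutional and three dense layers will produce a three-dimensional unit vector for an equal-area plot. I'll center each anchor a, partner p and other sheep n on (a+p+2n)/4, divide by the longest resulting length, and minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]) over negatives.

Support for the size of the benefit is limited, so I'll cross both maxima at 0, 0.5 and 0.99 over several seeds, scoring held-out sheep by three nearest training neighbors. I won't trust one-point gaps. I also need to check that shared missing markers create no clusters.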